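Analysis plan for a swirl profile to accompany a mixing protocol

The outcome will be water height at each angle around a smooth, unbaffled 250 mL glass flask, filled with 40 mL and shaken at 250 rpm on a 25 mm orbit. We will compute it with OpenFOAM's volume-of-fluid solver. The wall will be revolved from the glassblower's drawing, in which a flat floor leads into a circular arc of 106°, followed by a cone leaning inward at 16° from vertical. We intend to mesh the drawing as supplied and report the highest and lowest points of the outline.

Under these conditions in OpenFOAM, a kink between base and cone lowers the water's crest and tail, by about 15 mm at worst, and adds a false shoulder. That kink arises when the base arc stops at 90°, where it is vertical, while the cone above it leans inward.

This drawing's arc turns through 106°, which is exactly 90° plus the cone angle. The surfaces therefore meet with the same slope, and there is no kink to remove. We will mesh the drawing unchanged and report heights where the liquid fraction crosses 0.5.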